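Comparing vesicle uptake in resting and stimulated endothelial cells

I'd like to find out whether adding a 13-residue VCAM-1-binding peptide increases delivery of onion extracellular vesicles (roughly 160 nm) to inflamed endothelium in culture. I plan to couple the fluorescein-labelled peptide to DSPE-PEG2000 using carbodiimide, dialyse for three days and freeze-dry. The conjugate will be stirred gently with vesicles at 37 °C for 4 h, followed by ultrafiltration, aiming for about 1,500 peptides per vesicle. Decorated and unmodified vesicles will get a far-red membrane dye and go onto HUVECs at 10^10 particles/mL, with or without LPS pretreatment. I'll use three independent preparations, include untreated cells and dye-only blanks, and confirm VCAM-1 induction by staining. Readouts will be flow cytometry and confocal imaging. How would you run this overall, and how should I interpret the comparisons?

Consider first what a vesicle experiences during insertion. Its surface is roughly 80,000 nm², so 1,500 anchors sit about 7 nm apart and make up around 1% of the outer leaflet. Disruption would require much heavier loading, and PEG generally discourages aggregation. Four gentle hours at 37 °C should be tolerated. The peptide could alter charge and nonspecific sticking, but that should affect resting cells too, making it unlikely to explain a large, stimulation-dependent gain.

Uninserted conjugate can form micelles that ultrafiltration retains. The intended load corresponds to only about 25 nM peptide in culture, so modest carryover is unlikely to block uptake, although it could inflate the fluorescein signal. A size-exclusion check would establish actual loading, and the far-red dye should supply the uptake measurement.

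The endothelial cell, meanwhile, needs several hours to display VCAM-1 after meeting LPS, and responds best with serum supplying soluble CD14. Expression then persists for hours, comfortably spanning a short uptake assay. Staining parallel wells at the time of vesicle exposure will confirm that state.

The plan is sound. Reasonable starting conditions are 0.1–1 µg/mL LPS for 6–16 h in serum-containing medium, followed by vesicles for 2–4 h. Take unmodified vesicles through the same warming and filtration, check size and zeta potential, recount after labelling, and correct for far-red brightness per particle. Use flow cytometry for background-subtracted median fluorescence and confocal stacks to distinguish internalisation from surface binding. The key result is the decorated-to-unmodified ratio in stimulated cells compared with that in resting cells. A larger ratio after LPS, the likeliest outcome, supports inflammation-selective delivery. Equal gains in both states suggest nonspecific adhesion, while an equal LPS effect on both vesicle types suggests generally increased uptake. Loss of the advantage with scrambled peptide or excess free peptide would support attributing it to specific binding.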